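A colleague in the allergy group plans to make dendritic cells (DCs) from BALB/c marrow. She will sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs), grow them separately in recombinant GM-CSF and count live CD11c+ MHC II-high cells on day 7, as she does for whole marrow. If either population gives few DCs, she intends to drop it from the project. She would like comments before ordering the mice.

Most people faced with a thin GMP harvest would seed more cells or wait until day 9. Neither deals with the delay seen in C57BL/6-background cells grown in GM-CSF-conditioned medium. In that system, MDPs deliver their peak of DCs within a week, while GMPs deliver theirs after the second week. The gap survives a doubling of input, and two extra days fall short of it. GMPs there need about three weeks, so her rule could eliminate a good source of DCs.

She is using another strain and purified GM-CSF, for which this timetable has not been established. I recommend that she test it with her first sort. She should divide one batch of GMPs among replicate wells, count some on day 7 and maintain the others to day 21, exchanging half the GM-CSF medium every three to four days. The figure to compare is the absolute number of live GMP-derived DCs, because percentages also shift as other cells grow or die.

Her MDP count can stay on day 7. If the GMP count is clearly greater on day 21, she should adopt the later harvest before deciding which population to keep.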